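A mutant of the immune messenger IL-12 can cling poorly to one purified receptor chain and still bind whole cells well, probably because a second chain catches it. The isolated chain gives too low an estimate of binding, as can any test that leaves out a member of the working assembly.

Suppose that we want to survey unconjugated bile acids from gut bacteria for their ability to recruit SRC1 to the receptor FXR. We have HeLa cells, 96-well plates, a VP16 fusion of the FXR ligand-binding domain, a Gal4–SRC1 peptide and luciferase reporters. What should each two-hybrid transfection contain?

These materials also represent only part of an assembly. Partners can add contacts or steady a protein's shape, so interactions weaken without them. FXR corresponds to the lone chain, and its normal partner RXR to the second. The cells probably make too little RXR for the overexpressed receptor, and real agonists would be discarded.

Although Gal4 supplies the DNA binding, weaker bile acids can appear inactive in HeLa cells until RXR is added. Start each well with 50 ng UAS–firefly reporter, 1 ng Renilla plasmid, 5 ng of each fusion and about 5 ng unfused RXRα plasmid. Titrate RXR from zero against vehicle, a strong agonist and a weak one, and survey at the lowest dose giving a clear, reproducible response.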